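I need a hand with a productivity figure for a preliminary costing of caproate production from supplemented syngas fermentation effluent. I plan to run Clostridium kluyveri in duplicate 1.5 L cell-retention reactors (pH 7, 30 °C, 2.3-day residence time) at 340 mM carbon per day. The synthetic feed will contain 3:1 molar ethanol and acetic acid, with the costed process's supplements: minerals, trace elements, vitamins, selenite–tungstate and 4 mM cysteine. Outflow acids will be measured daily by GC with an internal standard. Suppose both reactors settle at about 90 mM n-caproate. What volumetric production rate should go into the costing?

At steady state, productivity is the outflow concentration divided by the hydraulic residence time, since cell retention holds back biomass but lets dissolved caproate pass. Thus 90 mM over 2.3 days gives 39 mmol per litre per day. This represents about 235 mM carbon per day, or 69% of the carbon supplied, which is plausible with the remainder in butyrate, unused substrate and biomass.

If the costing later proved wrong despite agreeing duplicates and sound GC standards, the unseen step would be the substitution of synthetic feed for real effluent, which also contains cell debris and excreted metabolites. To matter, these would have to inhibit C. kluyveri enough to leave substantially more ethanol unconverted. That is unlikely. Syngas effluent is mainly dilute ethanol and acetate in spent anaerobic medium, its usual by-products are minor, and cell residues are more likely to be mildly nutritious than toxic. Nutrient depletion would be a stronger concern, but the costed process receives the same supplements. Debris is chiefly a matter of clarification and filter maintenance.

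The costing should therefore use about 39 mmol per litre per day, equivalent to 4.5 g of caproic acid per litre of reactor per day, or 4.5 kg per cubic metre per day. Each 1.5 L reactor makes about 6.8 g daily. The figure is reasonable for preliminary purposes at the stated loading, substrate ratio and pH, with supplements, pH control and recovery losses costed separately.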